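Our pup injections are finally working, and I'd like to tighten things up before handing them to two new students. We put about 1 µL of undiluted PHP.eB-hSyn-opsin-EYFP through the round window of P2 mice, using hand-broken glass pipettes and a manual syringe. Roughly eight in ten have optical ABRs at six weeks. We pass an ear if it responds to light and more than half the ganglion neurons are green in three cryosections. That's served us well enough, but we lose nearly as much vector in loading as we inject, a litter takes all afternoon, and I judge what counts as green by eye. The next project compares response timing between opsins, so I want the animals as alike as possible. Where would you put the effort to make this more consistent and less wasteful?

I'd put most effort into the injection hardware, then into measuring expression. Eight in ten is good, so keep the route, age and volume.

1. Pull and bevel pipettes to one specification, around 20 to 30 µm, and use a nanolitre injector on a manipulator at about 300 nL/min, waiting a minute before withdrawal.
2. Backfill with oil and front-load from a small drop on Parafilm immediately before injecting, which removes most dead volume. Keep single-session aliquots in low-binding tubes.
3. Titre all vectors in one assay and dilute to match, keeping capsid, promoter, tag and trafficking signals the same. Split each litter between coded vectors, with both students injecting every opsin.
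4. Image at fixed settings, outline neurons using a neuronal counterstain, and set the green threshold from uninjected animals, since the opposite ear can be transduced. Record percentage and brightness for each turn.
5. Check inner hair cells in a few ears. hSyn doesn't always exclude them, though this is uncertain for PHP.eB, and opsin there could add a delayed synaptic response. Thin cryosections catch very few, so cut roughly 220 µm sections perpendicular to the modiolus. If they're green, confirm timing with their synapses blocked.
6. Prepare pipettes the day before, and have one student manage anaesthesia and recovery while the other injects. Have each practise with dye, then match your success rate.

For the comparison, keep expression as a covariate and report failures by opsin, because expression affects latency and a pass mark can hide large differences. Compare timing at matched levels above threshold. Try the new setup on one litter yourself before handing it over.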